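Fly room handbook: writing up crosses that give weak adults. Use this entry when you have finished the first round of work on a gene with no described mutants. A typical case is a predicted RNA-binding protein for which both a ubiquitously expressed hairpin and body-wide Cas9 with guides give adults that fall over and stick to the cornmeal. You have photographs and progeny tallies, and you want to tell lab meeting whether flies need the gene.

1. Report the requirement as unconfirmed. Different reagents can cause the same general sickness through separate side effects, so their agreement is insufficient.

2. Make two independent germline nulls, sequence them, and score trans-heterozygotes at the same temperature. This tests gene loss without the reagents. Claim a requirement if they share the weakness.

3. If they look normal, apply each reagent in null and wild-type backgrounds. Compensation should shield the nulls, while weakness that persists with no working target marks an artifact. The answer holds only for the reagent tested.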